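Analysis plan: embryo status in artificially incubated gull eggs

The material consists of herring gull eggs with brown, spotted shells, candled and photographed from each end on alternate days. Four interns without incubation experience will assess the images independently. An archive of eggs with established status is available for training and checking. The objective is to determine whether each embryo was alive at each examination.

Conventional scoring requires visible vessels, which these shells may obscure, and so would tend to overcount deaths. Our primary criterion will instead be the definition of the air-cell margin at the blunt end.

Using references matched for age, interns will code sharp, smooth margins as alive, diffuse margins as not alive, and inadequate images as unreadable. Failure to see vessels will carry no weight. For borderline images, a distinctly bounded or evenly dark pointed-end shadow will favour life.

Archived eggs that hatched will set the earliest scorable age, before which diffuse margins will be inconclusive. Eggs that never developed an expanding, well-edged shadow will be classed as apparently infertile.

Because this criterion has limited support and no standalone validation, interns will first score non-reference archive images blind. We will report each intern's correct fraction separately for living and dead embryos, together with kappa between interns. Logistic regression against known status will compare features, allowing for scorer and repeated images within eggs. Disposal will require direct candling by experienced staff.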